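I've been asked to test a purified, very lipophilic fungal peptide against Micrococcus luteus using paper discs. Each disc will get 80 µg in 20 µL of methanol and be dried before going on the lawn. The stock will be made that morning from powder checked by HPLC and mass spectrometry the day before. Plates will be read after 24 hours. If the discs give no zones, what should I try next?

Most people would suspect decayed material, but freshly checked powder and a same-day stock make that unlikely.

What concerns me more is having only one large load of a fatty compound. Substances that mix badly with water can become less effective as they are piled up. An alcoholic plant extract can rupture cell membranes when dilute yet seem innocuous when concentrated, possibly because the culprits precipitate. My disc could be that innocuous-looking top dose, and loading still more would only harden a false verdict of inactivity.

In agar wells, a hydrophobic peptide can clear a wide zone at a low dose and none at tenfold higher, for reasons nobody has established. Whether dried discs behave that way is something I have to check. I'll dilute the same stock to give 0.08, 0.8 and 8 µg per disc, always in 20 µL, and plate these beside 80 µg and a solvent disc. If lighter discs inhibit, I'll work outward in twofold steps until I have both edges of the active range.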